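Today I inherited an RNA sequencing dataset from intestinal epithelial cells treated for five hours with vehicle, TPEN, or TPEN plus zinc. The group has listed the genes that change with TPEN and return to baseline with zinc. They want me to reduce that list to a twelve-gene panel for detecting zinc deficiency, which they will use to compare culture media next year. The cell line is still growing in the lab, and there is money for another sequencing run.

Before ranking genes, I need to know which metal each one responds to. Otherwise the panel could report copper shortage as zinc deficiency. In an ordinary incubator, TPEN can extract well-buffered Cu(I), because oxygen turns the bound copper into Cu(II) and keeps the exchange moving.

The rescue samples can't filter those genes out. Zinc is slow to leave TPEN, and it also competes at equilibrium. Near neutral pH, the apparent Cu(I) affinity is:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

Here pZn is the negative log of free molar zinc. At pH 7 and 1 nM free zinc, I get about 10.2, roughly a millionfold below the zinc-free value. Copper-responsive genes would return to baseline too.

The new run should therefore go as follows.

1. I'll pilot viability with TPEN, PSP-2 and copper-loaded PSP-2. PSP-2 crosses membranes and selects Cu(I), so impermeant bathocuproine disulfonate can't replace it. At 10 µM for five hours it may remove about half the copper, but I must check that in this line.
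2. I'll treat one batch with vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I). This comparison matters most. Extra doses or zinc-loaded TPEN get any leftover space.
3. I'll measure copper, zinc, manganese and iron in matched pellets by inductively coupled plasma mass spectrometry. A lack of response to PSP-2 means little unless copper fell.
4. I'll drop genes whose TPEN response is reproduced by PSP-2 and lost with copper loading. They may sense zinc as well, but they can't serve as specific markers.
5. I'll set aside genes that respond to loaded chelators as possible off-target responses.
6. I'll shortlist genes that respond only to TPEN. Since manganese or iron could still explain them, I'll check them by manipulating zinc transporters.

Only then will I choose the twelve.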